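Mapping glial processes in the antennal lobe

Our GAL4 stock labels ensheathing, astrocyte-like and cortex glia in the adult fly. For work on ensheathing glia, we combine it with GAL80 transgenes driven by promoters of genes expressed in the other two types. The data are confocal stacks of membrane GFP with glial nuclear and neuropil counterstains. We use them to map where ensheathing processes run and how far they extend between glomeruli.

A hasty map could show ensheathing glia reaching deep into glomeruli when those processes belong to astrocyte-like cells. GAL80 can work in one cell group and fail throughout another, even though both express the relevant genes. Differences in GAL4 and GAL80 levels are the probable cause. There is no general failure rate to apply, so check the actual genotype.

1. Put all three glial types on the scoring sheet. Strike one off only when counterstained brains show that its cells are present and lack GFP. This is the decisive step, because you cannot correctly assign a process to a type you have stopped considering.

2. Inventory the labeled cell bodies in every brain. Combine position, the nuclear stain and available type markers. Do not identify the target solely by a missing marker, since target cells may express it weakly.

3. Annotate the unwanted cells first, so that the target does not inherit their processes. Cortex glia enclose neuronal cell bodies, while astrocyte-like glia branch finely within the neuropil. Keep a labeled cell in the analysis even if one expected process is invisible, because it may simply be faint.

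4. Mark the remainder as provisionally ensheathing. Leave inseparable membranes at the neuropil border unassigned, because elimination works only where the other cells have known, distinguishable shapes.

5. Repeat the map with an independent, narrower driver, concentrating on where processes end. Mixed labeling can preserve the general outline while exaggerating its reach. A weak split-GAL4 line may need a bright cytosolic reporter such as 20xUAS-6xGFP.

6. Inventory that second line as well, since it can have unwanted cells of its own. If either preparation verifiably labels ensheathing glia alone, trace it directly, as there is nothing to exclude.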